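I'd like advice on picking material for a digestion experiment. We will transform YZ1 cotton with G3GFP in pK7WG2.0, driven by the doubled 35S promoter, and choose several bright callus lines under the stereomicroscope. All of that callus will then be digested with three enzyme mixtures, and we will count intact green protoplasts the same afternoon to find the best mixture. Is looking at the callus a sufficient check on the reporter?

Yes, it is. Callus brightness misleads when the signal has to last through cotton regeneration, because G3GFP turns pale in four-month somatic embryos while sfGFP and Clover stay bright. Your measurement ends with protoplasts made directly from callus, so that later fading cannot touch your counts.

Keep G3GFP. Compare the callus with empty-vector material, pick several independent bright lines, and divide each equally by weight among the three mixtures. Then digest and count the intact green protoplasts as you planned.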